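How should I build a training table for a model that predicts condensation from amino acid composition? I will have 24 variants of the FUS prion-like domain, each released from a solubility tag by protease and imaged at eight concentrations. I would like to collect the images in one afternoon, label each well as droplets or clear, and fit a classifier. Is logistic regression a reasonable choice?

The usual approach is to image within an hour or two and label clear wells as below threshold, but that can fill your table with false negatives. After its tag is removed, purified FUS prion-like domain can look clear for roughly 10 hours and still go on to condense. Logistic regression is a reasonable start, but with afternoon labels it could learn which variants condense quickly when you want to know which condense at low concentration. Light scattering will not rescue those labels, since the freshly cut domain reads as a monomer even when loaded at a concentration that later gives droplets.

Collect the data this way.

1. Concentrate each variant as the intact fusion in 50 mM Tris-HCl pH 7.8, 100 mM NaCl, 1 mM DTT and 1 mM EDTA.
2. Space your eight concentrations so that weakly interacting variants reach about 300 µM.
3. Add protease to 1 µM, then load and immediately seal each chamber. Water loss would make your concentration column wrong.
4. Give a separate aliquot about 30 minutes and verify that it is digested.
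5. Hold at 20°C and image each variant 12 hours after its protease went in, staggering the starts to match your imaging order.

The delay probably comes from the energy barrier to nucleating a droplet. Should the boundaries keep moving, put a trace of preformed droplets into freshly cleaved protein at a concentration that eventually condenses, and follow it for two hours alongside an unseeded sample. Expect prompt growth only with seeds, and in that case lengthen the wait for the whole panel. If the seeds do not grow, examine cleavage, oxidation and evaporation.

Your model will predict apparent thresholds, because the wells may not have reached equilibrium. Name the outcome column "droplets at 12 hours, 20°C", fill it from that time point for all 24 variants, and regress it on composition and log concentration.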